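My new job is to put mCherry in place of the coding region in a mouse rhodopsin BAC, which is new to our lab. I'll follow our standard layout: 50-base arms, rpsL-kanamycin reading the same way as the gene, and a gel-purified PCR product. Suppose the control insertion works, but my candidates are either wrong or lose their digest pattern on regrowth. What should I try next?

Every repeat of this plan would rebuild the same temporary construct. If cells can't maintain a particular arrangement, delivering it more efficiently is unlikely to help, however briefly I need it.

More DNA or fresher cells would leave my cassette facing the same way, and I could spend a month chasing efficiency when the trouble is stability.

Orientation can decide this step. At human transthyretin, a cassette running with the gene gives no stable intermediate, while the reversed one does. The cause is unknown, so for rhodopsin this is only a lead. I'll flip the cassette before repeating anything, and since the locus is untested, I may as well order both primer pairs now. I'll re-pair the junction primers for the flipped version, and keep whichever holds its digest and streptomycin sensitivity after retransformation and regrowth.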